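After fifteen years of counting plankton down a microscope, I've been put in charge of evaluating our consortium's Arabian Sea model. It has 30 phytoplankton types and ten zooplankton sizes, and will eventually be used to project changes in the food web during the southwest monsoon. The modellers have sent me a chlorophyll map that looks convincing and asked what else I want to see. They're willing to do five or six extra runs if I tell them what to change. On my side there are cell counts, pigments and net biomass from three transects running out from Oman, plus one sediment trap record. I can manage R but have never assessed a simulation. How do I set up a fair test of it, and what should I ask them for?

Ask first for carbon biomass by plankton type along your transects, because a model can get chlorophyll right with the wrong community. Request daily NetCDF output at your stations, dates and depths, including nutrients, mixed layer depth, growth, grazing and sinking flux at the trap depth. The R packages ncdf4 or tidync will read it. Also ask which data were used for tuning, since those aren't independent tests.

Then make the quantities comparable. Convert counts to carbon through biovolume (Menden-Deuer and Lessard, 2000), and pool both sides into four or five groups. Use pigments for cells too small to count, compare nets only with the sizes your mesh retains, and trust the trap's timing more than its magnitude.

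Write down your criteria before looking. I'd require the right shift from diatoms to small cells offshore, bloom and export timing within a few weeks, and group biomass within about a factor of two. Calculate bias and error on logged biomass in coastal, transition and offshore bands, since individual eddies won't line up. Keep one transect out of any retuning.

For the extra runs, I'd request these, each with the same forcing and time to adjust:

- Halve grazing by the smallest zooplankton, to test what controls picoplankton.
- Halve diatom palatability, to test whether grazing limits the bloom.
- Double mortality on the largest zooplankton, a poorly known stand-in for fish predation.
- Halve the iron supply, since iron can limit growth during this monsoon.
- Double detrital sinking speed, for comparison with the trap.
- Save the last for a slightly perturbed baseline, to show how much difference arises by chance.

Ask whether all ten grazers reduce feeding at the same low prey concentration, which can overprotect tiny cells and leave diatoms scarce even in upwelling. If so, use the first run instead for a feeding threshold of 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³. The scaling is uncertain, so judge it against your counts and net biomass.

Examine the existing run before spending these, because errors in upwelling or nitrate need fixing first. Check how many of the 40 types actually persist, too, as extinct grazers are easily overlooked. Finally, if your records span strong and weak monsoons, see whether the model captures the contrast. That is your closest test of its fitness for projection.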